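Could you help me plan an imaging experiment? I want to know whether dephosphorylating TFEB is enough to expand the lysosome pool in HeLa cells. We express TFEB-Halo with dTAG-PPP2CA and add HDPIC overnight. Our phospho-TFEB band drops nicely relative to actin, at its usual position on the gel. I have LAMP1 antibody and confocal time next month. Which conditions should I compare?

First establish that your treatment removes phosphate. Chloroalkane bridges such as HDPIC can deplete TFEB-Halo without detectably dephosphorylating it, and normalising to actin cannot distinguish the two. You could end up imaging cells that simply have less TFEB.

1. Titrate HDPIC in lines with matched levels of active PPP2CA, H118Q PPP2CA or dTAG alone. Include lambda-treated lysate as a mobility reference.

2. Calculate the full TFEB smear over actin, and phospho-TFEB over total TFEB. Fading in every line indicates depletion. Proceed only with a shift or lower phospho-to-total ratio that needs compound and active enzyme.

3. If you get fading alone, keep the phosphatase and retag TFEB with bromoTAG. The non-covalent bridge BDPIC supports rapid dephosphorylation, so try 100 nM for two hours with the same controls. Confirm bridging by co-immunoprecipitation.

4. Using the validated pairing, image nuclear TFEB and LAMP1 in all three lines, with and without compound, then repeat at endogenous expression.

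Score lysosomes independently of localisation, because strong nuclear entry can come with very little target-gene induction.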